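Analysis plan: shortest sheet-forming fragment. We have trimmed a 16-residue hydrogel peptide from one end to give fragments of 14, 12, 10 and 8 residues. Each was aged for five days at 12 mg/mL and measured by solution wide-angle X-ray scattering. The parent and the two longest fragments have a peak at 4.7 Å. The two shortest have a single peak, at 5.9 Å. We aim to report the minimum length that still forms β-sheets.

We will not set the cutoff where the 4.7 Å peak disappears, because β-sheet fibrils can lack that reflection. The 5.9 Å peak may come from stacking of differently packed sheets, despite lying below the usual 8–12 Å. We will record infrared spectra in D₂O after trifluoroacetate removal, matching concentration, acidity, counterion and age. Any fragment with a strong, narrow band near 1620 cm⁻¹ and fibrils by cryo-electron microscopy will count as sheet-forming. Until then, the shortest two will be listed as "differently packed, β-sheets not excluded." The stacking assignment will remain tentative without diffraction from aligned samples.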